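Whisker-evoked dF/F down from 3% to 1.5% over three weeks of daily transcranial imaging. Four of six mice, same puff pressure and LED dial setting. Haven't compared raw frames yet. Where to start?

Start by comparing raw frames from the first and latest sessions in all six mice, with identical display scaling. My best bet is clouding of the skull or its coating, since two mice are holding up.

1. If vessels are blurrier in the affected four, suspect the preparation. If a drop of saline restores detail, the surface is rough and needs polishing or recoating. Deeper haze may need the coating redone or a cranial window.
2. If vessels are sharp but fluorescence is lower, consider bleaching or falling expression, which lets background dilute dF/F. Rest them for several days and reduce exposure. Measure LED power at the sample and subtract a dark frame too, though dimmer light alone shouldn't halve corrected dF/F.
3. If the frames match and spontaneous activity is preserved, suspect habituation or puff delivery. Check whisker length and nozzle position, then try an unfamiliar stimulus and retest after a few days off.
4. If spontaneous activity has also changed, check arousal or anesthetic depth. With viral GCaMP, a rising baseline suggests overexpression, which calls for a lower dose next time.

Plot baseline F and absolute dF separately by day, because a growing denominator can look like a shrinking response. For the next cohort, two or three sessions a week will limit both bleaching and habituation.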